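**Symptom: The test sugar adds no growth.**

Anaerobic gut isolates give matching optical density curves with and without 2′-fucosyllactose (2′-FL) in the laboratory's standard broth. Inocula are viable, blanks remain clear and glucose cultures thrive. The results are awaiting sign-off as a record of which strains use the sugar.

**Possible cause:** The broth may be masking use. Clostridia can show no benefit from 2′-FL in Reinforced Clostridial Medium while being able to consume it in yeast-Casitone medium. Healthy glucose cultures do not test oligosaccharide cleavage or uptake.

**Remedy:**

1. Rerun for 48 hours with 1% 2′-FL in two basal media, including yeast-Casitone. Provide no-sugar, usable-sugar and uninoculated controls for each.
2. Check every supernatant for substrate loss by thin-layer chromatography, even where curves overlap. Compare fermentation acids with the no-sugar control.
3. Before moving to other media, examine negatives for an intact GH95 fucosidase gene, its secretion signal and a complete fucosyllactose transporter. Keep changing media chiefly when GH95 comes with the signal or the transporter. An intracellular enzyme without an uptake route does not suggest masking.

**Sign-off:** Accept use when substrate loss accompanies added growth or fermentation, naming the medium. Enter "use not detected" when 2′-FL survives across media while a known user consumes it.

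**Limit:** Support for this effect comes from one species, so retesting may simply confirm your negatives.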